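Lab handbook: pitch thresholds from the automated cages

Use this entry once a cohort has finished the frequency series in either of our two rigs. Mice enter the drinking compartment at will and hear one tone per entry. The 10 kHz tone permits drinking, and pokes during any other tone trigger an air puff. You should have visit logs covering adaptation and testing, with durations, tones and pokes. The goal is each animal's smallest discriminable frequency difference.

1. Graph adaptation visit durations for each rig, with poking and pokeless visits apart. A tight cluster of momentary pokeless visits probably reflects mice just passing through. Counting these as withholding exaggerates false alarms and thresholds.
2. Record a cutoff enclosing that cluster, with barely any pokes beneath it, before scoring. Do not borrow the other rig's value, because timing varies between setups. If no cluster stands out, do not filter.
3. Discard everything under the cutoff, for both tones and both responses, because selective removal would itself bias the rates. Retain longer pokeless stays.
4. Calculate withholding per mouse and frequency difference as (pokeless visits + 0.5)/(visits + 1), which prevents infinite scores. Take punished (H) and safe (F) rates from the same days, since caution changes with difficulty.
5. Read off the threshold where z(H) − z(F) passes 1, using the inverse normal cumulative distribution for z. This separates sensitivity from caution.
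6. Compare the fractions discarded. An excess on punished visits suggests tone-driven exits, and a collapse in H makes the filter suspect.
7. Give the all-visit threshold beside the filtered one, because exclusion can remove true avoidance too.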